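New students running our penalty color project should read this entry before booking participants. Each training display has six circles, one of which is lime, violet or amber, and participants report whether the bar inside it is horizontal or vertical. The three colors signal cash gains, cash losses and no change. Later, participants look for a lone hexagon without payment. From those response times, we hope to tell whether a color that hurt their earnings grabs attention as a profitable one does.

The payoff rule matters most, so settle it first.

1. Calculate each color's incentive as expected payoff if correct minus expected payoff if missed. It must be positive for gain, zero for neutral and negative for loss. Docking 6¢ for a hit and 12¢ for a miss sustains effort, but gives +6¢ and reinforces attention.
2. Let money change hands only after correct answers. The gain color adds 10¢ on 80% of these and removes 10¢ on 20%. Swap the percentages for loss. Neutral answers, and all errors and timeouts, yield zero.
3. Use a $10 opening balance, 600 trials, an 800 ms deadline and counterbalanced colors. Explain only that participants may win or lose money. They generally continue answering loss targets even though missing would pay better.
4. Track correct answers by color and always serve the trailing color, choosing randomly among ties. This prevents unequal learning opportunities from explaining weaker capture. Expect about a fifth more loss trials than gain trials, and net winnings around zero.
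5. Pilot the deadline. Plot accuracy and timeouts by color and block to catch any collapse in responding.
6. Include gain, loss, neutral and no trained color as test conditions. Neutral is the baseline, because having been a target can itself produce capture.
7. Establish gain capture, compare gain directly with loss, and compute a Bayes factor for loss against neutral. Expect gain effects of around 10 to 20 ms, for which 45 participants is marginal.
8. Ask afterward why they won or lost. Count any color answer as aware, and test awareness by distractor condition. Spotting a color in order to withhold a response predicts capture, especially among the aware. Absence of both capture and interaction makes this less likely, though still possible.
9. State the limits. The reinforcement explanation is an inference, which you could test by randomizing people between schedules. Conclusions cover small monetary losses, do not extend to shock, and leave suppression unresolved.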